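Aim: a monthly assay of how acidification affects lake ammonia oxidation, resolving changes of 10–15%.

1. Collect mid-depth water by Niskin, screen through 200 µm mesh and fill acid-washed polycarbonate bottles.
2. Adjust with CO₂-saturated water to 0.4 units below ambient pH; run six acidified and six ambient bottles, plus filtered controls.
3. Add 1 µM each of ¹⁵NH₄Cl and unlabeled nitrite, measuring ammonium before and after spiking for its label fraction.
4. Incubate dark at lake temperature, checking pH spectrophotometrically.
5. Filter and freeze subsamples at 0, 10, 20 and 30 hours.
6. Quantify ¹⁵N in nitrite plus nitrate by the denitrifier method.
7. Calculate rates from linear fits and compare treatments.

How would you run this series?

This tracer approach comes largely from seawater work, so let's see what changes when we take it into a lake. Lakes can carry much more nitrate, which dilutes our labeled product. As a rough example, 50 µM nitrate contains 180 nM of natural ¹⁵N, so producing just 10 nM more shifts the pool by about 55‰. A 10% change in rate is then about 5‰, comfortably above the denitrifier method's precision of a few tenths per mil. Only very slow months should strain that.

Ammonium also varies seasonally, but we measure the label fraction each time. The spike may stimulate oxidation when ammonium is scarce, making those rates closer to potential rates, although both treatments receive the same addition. But we measure that fraction only at the start, so will it hold for 30 hours? A 200 µm screen leaves bacteria and small grazers that release unlabeled ammonium, while uptake and oxidation remove tracer. In a pool of around a micromolar, that turnover could lower the fraction substantially. Our calculated rate would then be the true rate multiplied by the ratio of the average fraction to the initial one.

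This cancels only if turnover is the same at both pH values, which we cannot assume. Suppose the fraction decays to 70% of its starting value in ambient bottles and to 50% in acidified ones. The averages are about 84% and 72%, giving an apparent inhibition of 14% with no change in oxidation. Cumulative product would still look nearly straight over four points, and all six replicates would share the bias.

I would run the series with one addition. We measure ammonium's ¹⁵N fraction at 0, 10, 20 and 30 hours in both treatments every month, and divide each bottle's ¹⁵N accumulation rate by its own time-averaged fraction. We claim a pH effect only if it survives that correction.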